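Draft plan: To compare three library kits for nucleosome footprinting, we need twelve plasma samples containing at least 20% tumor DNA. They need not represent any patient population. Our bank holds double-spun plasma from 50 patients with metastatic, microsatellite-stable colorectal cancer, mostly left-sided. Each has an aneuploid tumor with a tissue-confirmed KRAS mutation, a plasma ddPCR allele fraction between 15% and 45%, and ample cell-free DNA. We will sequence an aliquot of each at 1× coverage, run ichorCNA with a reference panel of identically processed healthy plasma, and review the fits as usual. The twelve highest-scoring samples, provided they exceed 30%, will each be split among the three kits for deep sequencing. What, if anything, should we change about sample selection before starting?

The requirement is twelve samples above 20% tumor DNA, drawn from fifty with KRAS allele fractions of 15% to 45%. For a heterozygous mutation at a diploid locus, that implies roughly 30% to 90% tumor DNA. Taking the top twelve by ichorCNA with a 30% floor therefore looks comfortable.

For a chosen sample to fall below 20% despite careful work, its copy-number estimate would have to be substantially inflated. The most plausible cause is a wrong ploidy solution, since different combinations of purity and copy number can explain similar read depths. But these tumors are aneuploid, 1× coverage gives ample signal at these fractions, the reference panel is matched, and the fits will be reviewed. Picking the highest scores favors upward errors, yet the top quarter of this bank will probably sit well above 30%.

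Could ddPCR be misleading too? Gain of mutant KRAS or loss of the normal allele makes doubling the allele fraction an overestimate. Even so, a failure would need marked allelic imbalance and a badly inflated genome-wide fit in the same sample, enough to outrank most of a rich bank. That seems unlikely. Clonal hematopoiesis is also a poor explanation for such abundant mutations already confirmed in tumor tissue.

Underestimating a tumor with few copy-number changes would merely exclude a usable sample, which costs nothing if twelve others qualify. Favoring high-burden, highly aneuploid cancers is harmless because representativeness is not required, and splitting each sample among all three kits makes its biology common to the comparison. Double spinning limits leukocyte DNA contamination, and there is enough material for the splits.

I would start with the selection plan unchanged. The existing ddPCR values, the routine review of fits and the margin between 30% and 20% already give adequate protection, and I am very confident, short of seeing the sequencing, that you will obtain twelve suitable samples.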